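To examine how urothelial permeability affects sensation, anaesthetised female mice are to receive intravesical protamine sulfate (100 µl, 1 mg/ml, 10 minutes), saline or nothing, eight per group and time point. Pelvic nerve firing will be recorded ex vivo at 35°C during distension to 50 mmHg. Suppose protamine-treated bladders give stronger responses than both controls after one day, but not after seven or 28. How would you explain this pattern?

Pelvic nerve firing reflects both the mechanical load on the sensory endings and their excitability. Protamine, a polycation, disrupts the urothelial surface and lets urinary solutes reach the underlying nerves. Because the bladder is recorded ex vivo, an increase must reflect a change retained in the tissue. The saline group accounts for anaesthesia, catheterisation and filling.

Inflammation could give the same signal, since its mediators sensitise afferents and protamine can activate mast cells. To displace the permeability explanation, however, it would have to arise independently of the leak and be strong enough to drive firing a day later. A single ten-minute exposure at 1 mg/ml is mild, acts mainly on the surface cells, and is well below the roughly 10 mg/ml or more often used to provoke cystitis. Substantial independent inflammation is therefore unlikely. Any local mediator release caused by urine entering the wall would be part of the route from permeability to sensitisation.

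Altered wall compliance could also change firing at a given pressure without changing the nerves themselves. Brief surface injury is unlikely to alter muscle or connective tissue enough, and pressure-volume curves from the same distensions would show it. If barrier loss had no sensory effect at all, this mild treatment would most likely give responses resembling those after saline at every time point.

The best explanation is therefore a transient barrier leak that exposes the endings to urinary solutes and urothelial mediators, sensitising them to distension on day 1. The urothelium reseals within days, removing the stimulus, so responses return to control levels by day 7 with no lasting sensitisation evident at day 28. Permeability measurements and day 1 histology would confirm the intermediate steps, and would be needed before claiming that inflammation is entirely absent.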